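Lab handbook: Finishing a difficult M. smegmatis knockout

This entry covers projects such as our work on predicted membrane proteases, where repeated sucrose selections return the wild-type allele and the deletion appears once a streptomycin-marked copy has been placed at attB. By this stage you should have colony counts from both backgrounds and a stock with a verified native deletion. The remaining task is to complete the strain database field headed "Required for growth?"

1. Enter "unresolved" initially, because mutants that allelic exchange never delivers may still grow well.
2. Transform the deleted stock with an empty, kanamycin-marked attB vector. Displacing the last copy tests viability directly.
3. Run equal DNA of the gene-bearing version alongside, to show that replacement works.
4. Select with kanamycin alone, so the old vector can leave. Confirm streptomycin sensitivity and check gene loss by PCR and Southern blot, because copies can persist.
5. Enter "yes" for these conditions if only the control replaces it. If both do so readily, enter "no" and freeze your null.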